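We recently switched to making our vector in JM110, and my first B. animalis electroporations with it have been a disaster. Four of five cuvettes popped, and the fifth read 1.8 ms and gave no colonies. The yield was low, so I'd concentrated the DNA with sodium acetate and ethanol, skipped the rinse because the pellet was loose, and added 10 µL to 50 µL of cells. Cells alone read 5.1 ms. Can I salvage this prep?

Yes, very probably. The arcing and short time constant point to sodium acetate left behind by the skipped rinse, made worse by adding so much DNA solution. The 5.1 ms reading shows your cells are washed well enough.

The gentlest fix for a scarce prep is drop dialysis. Float a 0.025 µm membrane on sterile water, place the DNA on top, and collect it after 30 to 60 minutes. Alternatively, reprecipitate with glycogen as a carrier, rinse twice with 70% ethanol, and dissolve in about 10 µL of water. Spinning again after each rinse keeps a loose pellet from escaping.

Requantify and run a little on a gel, since JM110 is endA positive and its preps can degrade. If it's smeared, start again with a larger culture and include the kit's optional nuclease removal wash.

Use 1 to 3 µL per 50 µL of cells in a fresh, cold, dry cuvette, and try one pulse before committing the rest. You want roughly 4.5 to 5 ms. If the pulse is normal but you still get no colonies, compare it with vector from your previous host, because losing Dam and Dcm methylation can help or hurt depending on the strain's restriction systems.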